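A hasty reader of an expansion microscopy protocol would decide that, once protease has digested a brain section, antibodies have nothing left to bind. Yet a second staining can brighten it considerably, possibly because recognisable fragments remain in the supporting gel. Destroying the whole need not remove the small part that we detect.

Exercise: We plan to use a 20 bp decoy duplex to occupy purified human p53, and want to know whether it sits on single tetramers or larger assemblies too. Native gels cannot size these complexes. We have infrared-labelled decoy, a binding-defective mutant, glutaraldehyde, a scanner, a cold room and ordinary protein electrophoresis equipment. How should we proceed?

Solution: The natural sizing method involves a treatment that seems certain to remove the evidence, but physically retained signals often come through such treatments. SDS resembles the protease, and the decoy the overlooked fragments. Rejecting an SDS gel would sacrifice the simplest answer.

Mildly fixed p53 keeps short duplexes during cold SDS electrophoresis, despite glutaraldehyde's weak reactivity with them. This is a particular fact about p53, and its mechanism is unknown.

Incubate 2 µg protein with 200 ng decoy in 50 µl for 15 minutes at 25°C. Fix with 0.025% glutaraldehyde for 20 minutes, and run unheated at 4°C beside protein-only and mutant controls. Scan, stain and overlay. Dye near 260 kDa, absent from the controls, marks loaded tetramers, and dye on higher rungs marks loaded multiples.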